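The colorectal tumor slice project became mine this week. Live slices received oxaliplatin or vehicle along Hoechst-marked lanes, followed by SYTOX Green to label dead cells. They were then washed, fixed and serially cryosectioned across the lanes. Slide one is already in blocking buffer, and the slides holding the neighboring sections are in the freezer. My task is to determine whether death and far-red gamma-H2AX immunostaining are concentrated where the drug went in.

I cannot trust either dye on slide one now. Both can remain localized through sectioning and then reach all nuclei upon wetting, which would widen the lanes and exaggerate death. My map has to come from an adjacent section imaged dry.

I will bring the neighbors to room temperature in a closed desiccant box and air-dry them protected from light. Then I will capture blue, green and the full tissue outline, adding no buffer, mountant or coverslip. I should see a labeled delivery surface and bands at the device's spacing.

Slide one can borrow its neighbor's map, while the others will be stained after imaging and matched to their own. I will align on edges and gland openings, never on damage. Lane centers and SYTOX signal will come from the dry images. For drug versus vehicle, I will use the stained fraction of tissue area in strips of fixed width and depth, much wider than my alignment error.

Support for this spreading is only observational, so I will also reimage a spare after wetting it.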